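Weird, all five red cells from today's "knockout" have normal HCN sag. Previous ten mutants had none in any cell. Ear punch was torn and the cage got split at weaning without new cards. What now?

Most likely you recorded from a Cre-positive littermate that is heterozygous or wild type at the floxed locus. Red only reports Cre activity, and five normal cells from a mouse with an uncertain ID point to a mix-up.

Save tail or brain from that animal now, even leftover slices, and genotype it for floxed, wild-type and deleted alleles alongside known controls.

- If it has a wild-type allele, you have your explanation. A deleted band alone won't settle it, since Cre-positive heterozygotes have one too.
- If it is homozygous floxed, deletion may have failed despite reporter activation, or the channel protein may have persisted in a younger animal. Check the age and stain spare slices for the targeted subunit beside a confirmed mutant.
- If the protein is gone, check that you patched the usual region and cell type, then test the next mutant's sag with 10 to 20 µM ZD7288.

Re-punch, re-genotype and re-card everyone in both split cages before using them, especially breeders, because the real knockout may still be there.

If no tissue survives, the cagemates' genotypes may identify it by elimination. Otherwise, log the cells as genotype unverified and exclude them for that reason, applying the same rule to every mouse. From now on, freeze a tail tip at each dissection.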